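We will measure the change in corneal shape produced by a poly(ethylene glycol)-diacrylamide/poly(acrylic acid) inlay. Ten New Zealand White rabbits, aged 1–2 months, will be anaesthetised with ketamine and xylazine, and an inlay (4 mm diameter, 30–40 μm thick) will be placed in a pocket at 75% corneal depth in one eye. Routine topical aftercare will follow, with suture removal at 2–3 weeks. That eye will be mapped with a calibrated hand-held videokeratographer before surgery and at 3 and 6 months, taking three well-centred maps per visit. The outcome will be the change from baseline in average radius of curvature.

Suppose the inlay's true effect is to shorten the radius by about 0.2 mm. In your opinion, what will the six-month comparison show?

The comparison will most likely show a longer radius, meaning a flatter cornea, even though the inlay steepens it. Normal growth will outweigh the 0.2 mm effect and reverse its apparent direction.

Rabbits aged 1–2 months still have much of their eye growth ahead of them, and the cornea flattens as the eye enlarges. As a rough estimate, its radius rises from about 5.5–6.5 mm at that age to about 7–7.5 mm by 7–8 months. That is an increase of around 1 mm, some five times the inlay's effect. Subtracting 0.2 mm leaves a net lengthening of roughly 0.8 mm, with the exact figure depending heavily on starting age.

Calibration and triplicate maps will measure this change well, but cannot separate its two causes, because every measured eye is both implanted and growing. The three-month visit has the same problem, and a general growth curve would be too imprecise to recover so small an effect.

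Map the unoperated fellow eye at every visit, including baseline, and make the outcome the change in the implanted eye minus the change in its fellow. The two eyes grow closely in step, so this paired difference should reveal the shortening of about 0.2 mm without any extra animals. Using mature rabbits would also reduce the drift, but adding the fellow-eye measurements is the change to make before starting.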